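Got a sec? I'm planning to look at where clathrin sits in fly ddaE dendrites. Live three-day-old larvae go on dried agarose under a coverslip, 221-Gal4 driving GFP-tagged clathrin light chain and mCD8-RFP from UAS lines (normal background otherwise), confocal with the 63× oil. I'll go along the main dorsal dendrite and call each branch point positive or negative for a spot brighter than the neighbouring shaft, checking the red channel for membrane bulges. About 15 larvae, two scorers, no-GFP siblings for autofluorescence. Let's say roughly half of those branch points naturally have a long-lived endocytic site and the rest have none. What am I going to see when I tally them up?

Since you're driving it with Gal4, I'd ask whether the reporter could make spots of its own. It would have to build clusters at otherwise empty branch points, and light chain is poorly suited to that. It doesn't form lattices alone. It binds endogenous heavy chain, which assembles where adaptors recruit it, and you aren't adding more of either. Surplus light chain mostly raises the diffuse cytoplasmic signal, so it should cost you a little contrast without creating a new set of sites.

Long-lived sites will be there whenever you take the picture, so a single stack should catch them. Your red channel will flag junctions that look brighter simply because they're fatter, and the no-GFP siblings cover autofluorescence. Expect the scorers to disagree over the odd faint spot, and individual larvae to scatter a fair bit because each contributes only a handful of branch points.

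Across 15 larvae, you should see roughly half the branch points with a distinct clathrin punctum and the rest with only diffuse, shaft-like signal.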